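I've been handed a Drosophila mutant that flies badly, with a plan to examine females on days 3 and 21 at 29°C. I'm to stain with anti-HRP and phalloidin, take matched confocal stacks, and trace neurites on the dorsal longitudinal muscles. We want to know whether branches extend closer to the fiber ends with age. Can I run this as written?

I hesitate over any purely anatomical readout, since a structure can stay in place after it stops working. In aging poor fliers, arbors often persist or lengthen while the fraction of boutons with Synapsin and dPak drops. Tracing would flatter their synapses.

For that to mislead me, though, my question would have to demand more than the stain reports. I am asked where branches lie, and anti-HRP is the standard label for insect neuronal membrane. It shows their position whatever their synaptic state.

I'll run the plan, trace the branches, measure from their tips to the phalloidin-stained fiber ends, and compare the two ages.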